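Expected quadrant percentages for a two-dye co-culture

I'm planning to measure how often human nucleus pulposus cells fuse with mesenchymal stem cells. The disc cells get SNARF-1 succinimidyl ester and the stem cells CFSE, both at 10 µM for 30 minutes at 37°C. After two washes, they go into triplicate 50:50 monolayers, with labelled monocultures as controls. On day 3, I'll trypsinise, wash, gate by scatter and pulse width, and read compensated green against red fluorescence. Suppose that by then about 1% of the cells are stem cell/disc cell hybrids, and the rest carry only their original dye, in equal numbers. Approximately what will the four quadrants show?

Dye tracking of this kind was largely established on lymphocytes, which separate easily, have little autofluorescence and stay bright through several divisions. Your cells are larger and stickier, so it is worth checking how well those assumptions carry over.

Separation matters most. Both cell types make matrix, and a red cell stuck to a green one looks like a hybrid. Mixed pairs would only need to make up 1% of gated events to double your estimate. However, three-day monolayers lack the dense matrix of disc tissue and normally trypsinise well. Pulse-width gating should then leave roughly a few tenths of a percent or less.

Brightness is less of a worry. Both cell types autofluoresce, and SNARF-1 is the weaker label, but both dyes bind covalently to proteins. Roughly zero to three divisions should leave a 10 µM stain distinguishable from background, as your day 3 monocultures will show. Hybrids inherit a full dye load from each parent, so they should be resolved too.

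Expect about 49.5% green only, 49.5% red only, 1% double positive and close to 0% double negative. Residual doublets may nudge the double-positive figure up slightly, and mixing the labelled monocultures just before acquisition would give you an estimate of that background.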